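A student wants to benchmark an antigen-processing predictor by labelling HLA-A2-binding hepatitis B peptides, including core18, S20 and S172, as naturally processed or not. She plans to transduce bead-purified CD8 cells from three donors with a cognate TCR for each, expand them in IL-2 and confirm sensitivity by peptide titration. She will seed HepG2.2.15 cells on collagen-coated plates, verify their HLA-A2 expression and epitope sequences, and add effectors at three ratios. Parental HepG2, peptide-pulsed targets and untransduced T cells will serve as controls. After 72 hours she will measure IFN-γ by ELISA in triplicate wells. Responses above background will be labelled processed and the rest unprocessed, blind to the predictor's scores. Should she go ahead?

A benchmark needs trustworthy negative labels as well as positive ones, and the two rest on different evidence here. The positives are well protected. Parental HepG2 cells reveal TCR cross-reactivity, while untransduced T cells reveal donor alloreactivity. Several causes of false negatives are also covered: sequencing excludes a mismatch with the integrated virus, titration exposes weak receptors, and pulsed targets show that surface HLA-A2 supports recognition.

Pulsing, however, bypasses protein expression, cleavage, transport and loading. A silent culture therefore shows only that this line displayed too little peptide to trigger those T cells. HepG2.2.15 makes viral proteins in unequal amounts, so an epitope from a scarce protein could be processed efficiently and still go undetected. A response to S20 would show that envelope protein is available, but would not settle a negative for S172. Hepatoma cells at rest rely mainly on constitutive proteasomes, and their transport and trimming capacity may differ from that of other cells, affecting each epitope differently. Hydrophobic, membrane-embedded envelope sequences could be particularly sensitive to this.

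The 72-hour incubation does not reliably compensate. IFN-γ can increase processing capacity, but its release requires some initial recognition, so the feedback may amplify positives while leaving weakly presented epitopes silent. The predictor could then be penalized for correctly identifying a peptide that this one line presents poorly.

She should go ahead with one change, which is to confirm negatives before labelling them. Each should be retested with the same effectors against a second, processing-competent HLA-A2 line, such as a B-lymphoblastoid line, with verified expression of the introduced full-length source protein. Peptides recognized in either setting count as processed, and only those silent in both should enter the benchmark as probably unprocessed. The risk of false negatives from a single line is substantial, although it is uncertain which peptides would be affected.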